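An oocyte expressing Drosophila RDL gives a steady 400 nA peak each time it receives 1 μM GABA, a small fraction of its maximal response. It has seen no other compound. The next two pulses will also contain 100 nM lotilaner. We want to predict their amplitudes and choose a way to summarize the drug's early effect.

At fixed voltage, current is I = N × P × i, the product of channel number, open probability and unitary current. Pure block multiplies this by (1 − b), where b is the blocked fraction. However slowly b grows, current cannot exceed control.

Low GABA, however, leaves P room to rise, and an allosteric antagonist can initially potentiate. Lotilaner gives roughly 1.3 × 400 = 520 nA, then 0.7 × 400 = 280 nA. Their mean hides both effects, so report 100 × I / I(control) for each pulse. These factors are empirical and thinly supported, so verify them alongside fipronil, which inhibits immediately.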